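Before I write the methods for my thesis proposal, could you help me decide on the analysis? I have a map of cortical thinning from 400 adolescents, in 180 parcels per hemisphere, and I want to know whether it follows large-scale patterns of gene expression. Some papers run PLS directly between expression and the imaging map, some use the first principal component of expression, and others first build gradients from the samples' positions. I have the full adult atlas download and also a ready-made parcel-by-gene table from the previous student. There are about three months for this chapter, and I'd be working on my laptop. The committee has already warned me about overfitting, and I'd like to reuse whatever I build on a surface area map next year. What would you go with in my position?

I would use PCA of expression, with the first component as your primary test and the next two as secondary tests. The axes never see your thinning map, which answers the overfitting concern, and you can reuse them unchanged for surface area.

1. Rebuild the table with abagen, unless the previous student's processing is fully documented and matches your parcellation. This is manageable on a laptop, and the old table makes a useful check.
2. Use the 180 left hemisphere parcels, since only two of the six donors have right hemisphere data. Normalise within donors, keep parcels sampled in at least three, and retain the top half of genes by differential stability. Expect to lose some parcels.
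3. Run PCA on standardised genes, and check that the components recur in separate halves of the donors. Fix the settings and save the scores before looking at thinning.
4. Correlate each component with thinning using 10,000 spin permutations that account for missing parcels, and correct the secondary tests for multiplicity. Your power depends mainly on the number and smoothness of parcels, rather than on having 400 participants.
5. Check robustness using split halves of the adolescents, a coarser parcellation and the right hemisphere thinning map.

Direct PLS is better when you want the genes most associated with one particular map. However, it can fit almost any smooth map, needs refitting for every null map and must be rebuilt for surface area, so I would keep it exploratory.

Position-based gradients are also reusable and independent of thinning, so they make a good planned extension if anatomical axes interest you. Use the full download, including subcortex, brainstem and cerebellum, normalised across structures together. Fit about three PLS components against sample coordinates (|x|, y, z), and only then interpolate the cortical scores into your parcels and regress thinning on them jointly. Contrasts between structures help define brain-wide axes that can explain even purely cortical maps better than a cortex-only fit. That gain is uncertain for thinning, so compare with cortex-only PLS and with coordinates alone.

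Allow a month for expression processing, a month for analysis and a month for writing. In the proposal, acknowledge that the donors are adults and that the first principal component resembles the general sensorimotor-to-association hierarchy, so a match shows shared spatial organisation without establishing that those genes drive thinning.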